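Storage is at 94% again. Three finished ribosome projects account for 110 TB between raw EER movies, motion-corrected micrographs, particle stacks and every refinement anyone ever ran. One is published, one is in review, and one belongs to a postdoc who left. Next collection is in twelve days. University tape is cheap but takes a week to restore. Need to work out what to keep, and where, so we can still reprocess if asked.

I'll put the raw movies for all three projects on tape, keep a small reprocessing kit for each on disk, and delete what can be regenerated. A week's restore is acceptable for everything except reviewer requests, so the project in review also keeps its final polished particles on disk until acceptance.

Each kit needs the gain reference, optics and dose details, EER fractionation settings, final particle metadata with coordinates and poses, motion and CTF results, half maps, masks, models, job settings and software versions. A copy goes on tape too. Motion-corrected micrographs, intermediate stacks and abandoned refinements can then go, once I've checked that no live project links to them.

I'll start transfers today, since even 50 TB takes about three days at a sustained 200 MB/s. The published project goes first, and if its movies are already complete in EMPIAR, that is my second copy. Otherwise I'll request two tape copies. The postdoc's goes next, but I'll ask them and the PI which jobs matter before pruning, and archive it whole if nobody knows.

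Raw data only leaves disk after checksums match and a test restore works, so I need to request that restore by day three. Meanwhile, clearing the published project's intermediates is the quickest way to make room for the collection.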